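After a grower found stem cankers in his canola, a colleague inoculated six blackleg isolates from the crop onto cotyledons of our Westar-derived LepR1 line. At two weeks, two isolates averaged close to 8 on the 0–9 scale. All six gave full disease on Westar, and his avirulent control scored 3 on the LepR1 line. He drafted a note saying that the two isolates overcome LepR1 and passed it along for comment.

The note should wait. A Westar background can weaken LepR1 resistance enough for avirulent isolates to score this high. The weakening differs among isolates, so his one successful control cannot rule it out. He should mark both isolates undetermined and inoculate them onto Topas-LepR1 and plain Topas, alongside several avirulent references and a virulent one. Provided the references behave and Topas exceeds about 8 by day 14, scores around 2–5 on Topas-LepR1 mean avirulence. Only disease approaching that on Topas would support his claim.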